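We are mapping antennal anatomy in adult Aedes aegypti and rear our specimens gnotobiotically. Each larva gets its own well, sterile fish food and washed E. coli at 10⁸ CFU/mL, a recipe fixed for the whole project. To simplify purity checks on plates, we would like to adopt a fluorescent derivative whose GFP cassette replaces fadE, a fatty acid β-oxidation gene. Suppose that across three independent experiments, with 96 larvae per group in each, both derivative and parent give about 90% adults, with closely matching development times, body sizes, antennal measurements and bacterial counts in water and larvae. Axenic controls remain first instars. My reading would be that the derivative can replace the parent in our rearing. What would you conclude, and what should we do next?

Your reading depends on whether losing fadE, or making GFP, changes what the bacteria provide to the larvae in a way that reaches the adult antenna.

The most direct possibility is that a strain unable to use fatty acids persists less well on fish food, leaving larvae short of bacteria and the vitamins they are known to supply. That should appear as lower counts or slower development, and you see neither. Altered lipid use could also change larval nutrition without changing bacterial numbers. However, adult yield and body size match, and so do the antennal measurements, which are the outcome you care about. A subtle difference in fat stores remains possible, but nothing here suggests it would affect an anatomical map.

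Could the comparison be insensitive because the food or a stray microbe supports development regardless of the strain? The axenic larvae remain first instars, which argues strongly against both and shows that growth depends on the inoculum. A generous dose of 10⁸ CFU/mL might still conceal a defect that would emerge with fewer bacteria or another diet. That would matter if you intended to vary the recipe, but it is fixed, so you have tested the conditions you will actually use. Chance agreement is also unlikely to be hiding a substantial effect across three independent experiments and 288 larvae per strain.

That leaves the marker itself. A cassette replacing a chromosomal gene should be stable without selection, so the usual worry about plasmid loss does not apply. The GFP is made inside the bacteria, and gut bacteria are largely cleared at metamorphosis, making interference with antennal imaging implausible.

I would conclude, with high confidence, that the derivative is a suitable replacement for this rearing protocol and this anatomical purpose. Switch to it, use its fluorescence in your existing plate checks, and get on with the mapping.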